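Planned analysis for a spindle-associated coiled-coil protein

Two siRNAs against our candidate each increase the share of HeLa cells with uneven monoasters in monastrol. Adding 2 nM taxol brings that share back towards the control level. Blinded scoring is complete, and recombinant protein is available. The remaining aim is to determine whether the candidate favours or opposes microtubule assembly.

The customary analysis would label the candidate a growth restrainer, but depleting an assembly promoter can produce the same taxol-reversible unevenness. We will therefore infer only involvement in spindle microtubule dynamics.

Direction will come from spindle regrowth after chilling, together with polymerisation and cold-stability tests using purified protein. Slower regrowth after knockdown plus more polymer with added protein will indicate a promoter. The reverse will indicate an inhibitor, and disagreement will leave the question open.

Since findings differ among laboratories, this caveat may not apply everywhere, and the analyst should check it against these outcomes.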